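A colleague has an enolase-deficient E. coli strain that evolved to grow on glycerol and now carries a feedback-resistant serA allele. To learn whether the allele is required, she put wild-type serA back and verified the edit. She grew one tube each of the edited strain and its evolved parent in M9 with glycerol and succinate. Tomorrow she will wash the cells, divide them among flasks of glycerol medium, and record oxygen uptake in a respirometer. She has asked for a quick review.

The detail that matters is the glycerol in her starter tube. Succinate lets the revertant grow, but a cell with a fresh serA mutation may use the glycerol better and outgrow its neighbors. Many substitutions weaken feedback inhibition, and the strain still has all its other adaptations. Washing will not remove these suppressors, and their respiration could make a required allele look dispensable.

I would restart with a different preculture medium, which is the most important change. She should use M9 with xylose and 40 mM succinate, because xylose supplies the same side of the enolase block by another route. About 5 to 10 mM xylose is a starting guess.

She should also keep glycerol out of recovery plates and stock cultures, streak glycerol freezer stocks to single colonies, and passage as little as possible. Flasks filled from one tube share its suppressors, so she needs about eight precultures from separate verified colonies, with the parent grown in the same medium.

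Each culture then gets three washes in carbon-free M9, pelleting at 6,000 × g for three minutes, and goes into M9 with 20 mM glycerol at OD600 0.01. Companion flasks with succinate confirm viability. She should record for at least five days, plot each flask separately, and confirm growth by turbidity. From any revertant that grows, she should sequence all of serA. If it is unchanged, she should retest isolates and sequence their genomes.

A consistently growing parent beside viable, nongrowing revertants supports necessity. Scattered lags and rates suggest suppressors, while uniform growth without new mutations suggests the allele is dispensable.

Support for xylose comes from one evolved background, and why it helps is unknown. The origin of suppressors in the preculture is also an inference. She can check the benefit by running both starter media side by side.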